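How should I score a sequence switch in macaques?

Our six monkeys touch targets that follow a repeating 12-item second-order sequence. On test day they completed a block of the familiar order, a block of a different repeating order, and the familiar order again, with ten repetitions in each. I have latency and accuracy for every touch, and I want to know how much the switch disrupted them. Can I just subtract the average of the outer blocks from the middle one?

Best answer: That will probably understate the disruption from both sides. Adjustment to a new order can begin within two or three repetitions, lowering the middle block's latency. Readjusting afterwards takes about as long, which raises your baseline.

Plot median correct latency for every repetition, and give each monkey three scores, with windows chosen beforehand.

Initial cost is the median of switch trials 3–26 minus the median of the last 24 training trials. The first two touches are skipped because they are unpredictable. If training shows rest or warm-up effects, use trials 3–26 of the preceding block as baseline.

Adaptation is the early switch median minus the median of that block's last 24 trials, less the equivalent difference in the preceding block.

Recovery is the fall in latency across the return block. Keep its first three repetitions out of any baseline.

Report your whole-block contrast too, and prefer it if the switch curve is flat. These windows come from limited human gaze evidence, so check the pace in your monkeys' curves.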